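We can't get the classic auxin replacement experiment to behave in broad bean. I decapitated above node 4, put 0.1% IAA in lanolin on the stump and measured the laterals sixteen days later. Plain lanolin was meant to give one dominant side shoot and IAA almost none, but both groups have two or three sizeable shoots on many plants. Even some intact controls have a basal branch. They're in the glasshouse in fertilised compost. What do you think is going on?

My best bet is that the auxin ran out long before you measured. A single application won't reliably last sixteen days, because IAA degrades in glasshouse light and heat and the stump seals over. Your conditions also favour branching: well-fed, well-lit broad beans often make basal shoots when intact and can support several laterals after decapitation, so both sets of controls sound normal.

For the next run, I'd change these things:

- Apply paste immediately after cutting, cap it with foil and renew it every two or three days, shaving a sliver off the stump. Treat the lanolin controls identically.
- Compare 0.1% with 1% IAA, in case the dose is marginal. Dissolve fresh IAA in a little ethanol and mix it thoroughly into barely melted lanolin, adding ethanol to the control too.
- Use ten to twelve young, unbranched plants per group in low-nutrient compost, and leave a consistent stump of 1 to 2 cm.
- Measure each node on days 0, 3, 5, 7 and 10, scoring basal shoots separately, since auxin is much poorer at stopping shoots that are already growing.

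Include a group given just one application. Early inhibition followed by escape would confirm that the supply ran out, while inhibition only at 1% points to dose. If even renewed 1% fails, try 0.1% NAA, which is more stable.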